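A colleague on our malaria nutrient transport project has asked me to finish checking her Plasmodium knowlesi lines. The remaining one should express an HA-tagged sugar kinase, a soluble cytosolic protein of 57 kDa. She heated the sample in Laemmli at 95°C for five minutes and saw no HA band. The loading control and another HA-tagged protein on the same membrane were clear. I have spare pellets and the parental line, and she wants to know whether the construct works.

Would sample heating explain this blank? That worry applies to very hydrophobic proteins with many membrane spans, which can aggregate in SDS and may go missing even after 37°C. For one of those, I would try a fresh sample at room temperature before anything else. This kinase is soluble and cytosolic, however, with no bundle of membrane helices to cause that trouble. Heating at 95°C was appropriate, and I can proceed with ordinary troubleshooting.

1. I will inspect her total-protein stain around 57 kDa for bubbles or poor transfer. The other HA band already shows that the antibody and detection reagents work.
2. I will lyse a spare pellet with protease inhibitors present, add an equal volume of reducing 2× Laemmli, and heat it at 95°C for five minutes as usual. The parent gets the same treatment.
3. I will load the original amount and a larger one, alongside matched parental lanes and the HA-positive sample. Short and long exposures should show whether a weak specific band was overlooked.
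4. If there is still nothing, I will confirm by PCR that the parasites carry the construct, and sequence it to check that the tag is in frame with no intervening stop codon.
5. I will check that the harvest matched the stage when the promoter is active. Then I will look for the tagged transcript by RT-PCR, including a control without reverse transcriptase.
6. If the DNA and RNA look right, I will use immunofluorescence to see whether only a small share of the parasites express the protein.

A band of about the right size that is absent from the parent will confirm expression. Otherwise I will tell her that the kinase is undetectable by Western blot, and use the construct and transcript results to decide whether the line needs remaking.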